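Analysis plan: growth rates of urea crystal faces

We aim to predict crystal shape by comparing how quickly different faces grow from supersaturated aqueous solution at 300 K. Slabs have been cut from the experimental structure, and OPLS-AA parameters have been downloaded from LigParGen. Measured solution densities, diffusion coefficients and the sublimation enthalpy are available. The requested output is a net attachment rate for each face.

Attachment rates require a model that sustains the lattice. LigParGen's molecule-specific charges make it effectively a separate force field from tabulated OPLS-AA, and its urea crystal is expected to become a dense amorphous solid. Overly strong charges are the likely, though unproven, cause. We will therefore adopt tabulated OPLS-AA provisionally and screen both topologies before running any slabs.

1. We will compare charges on the hydrogen-bonding atoms.
2. The deciding test will be at least 10 ns of dynamics on a periodic 5 × 5 × 5 supercell at 300 K and 1 bar, with each axis scaled separately. Losing the experimental packing excludes a model. An ordered crystal that is 10–20% too dense may proceed.
3. Only ordered runs will supply a cohesive energy, E(crystal)/N − E(isolated molecule), from mean potential energies for N molecules. Neither this value nor a minimized cell can establish stability, since both can look right for a collapsing model.
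4. Surviving models must give reasonable densities, radial distribution functions and diffusion from dilute through supersaturated solutions, using one water model throughout.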